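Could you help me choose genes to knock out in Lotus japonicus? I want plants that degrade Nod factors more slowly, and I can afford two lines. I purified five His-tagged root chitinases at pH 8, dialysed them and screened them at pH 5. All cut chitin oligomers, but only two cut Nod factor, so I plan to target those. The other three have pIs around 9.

That shortlist could omit the gene you need, because your workflow can hide Nod factor cleavage while sparing chitin cleavage. Repurify the three basic proteins cold at pH 7.5. Immediately mix each eluate with an equal volume of glycerol and adjust to pH 7.0 using 500 mM sodium acetate, pH 4.0. Skip dialysis, letting strong dilution lower the imidazole, and assay them fresh in pH 7.0 phosphate beside an empty-vector control. Make all these changes together, since the evidence covers one enzyme and the decisive change is unknown. Then choose your targets.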